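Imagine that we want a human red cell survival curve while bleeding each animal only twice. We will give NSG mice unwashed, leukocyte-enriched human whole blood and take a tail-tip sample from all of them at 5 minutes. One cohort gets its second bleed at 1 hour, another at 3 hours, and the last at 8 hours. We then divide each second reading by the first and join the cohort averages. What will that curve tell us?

It may tell you that more than 100% of the cells survived, and you might blame variation between cohorts. But with this blood, the frequency within a single mouse can rise for 2–4 hours. Cells might be returning from sequestration, or aggregates or poor tail perfusion might depress the first count. Staggering the second bleed does nothing about that, because every ratio still has the 5-minute reading underneath it.

So change what goes into the syringe. Leukoreduced packed red cells give a falling curve with no rebound, and 7.58 × 10^8 in 200 µl is a workable dose. You give up platelet and leukocyte readouts, which we did not need.

Does the first bleed now capture everything we injected? It does not, because human cells are already being lost in those first minutes, some to liver and lung. Our ratios measure relative survival.

We will therefore keep the cohorts, give them identical packed cell doses, move every baseline to 2 minutes, and plot the raw frequencies next to the ratios.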